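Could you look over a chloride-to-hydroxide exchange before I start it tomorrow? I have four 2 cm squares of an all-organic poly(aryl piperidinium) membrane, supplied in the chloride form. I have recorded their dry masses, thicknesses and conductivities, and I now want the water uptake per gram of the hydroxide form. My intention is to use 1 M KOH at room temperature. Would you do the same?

Yes, I would. Strong base becomes a worry when it can pull metal out of a solid. With Co2Cl2(bbta), for example, KOH can deposit Co(OH)2, so I would give that framework three 24-hour baths in 1 M aqueous ammonia at room temperature, using 1 mL per mg each time. Even there, groups have had differing results, and you would need to check the product's purity yourself. Your membrane is entirely organic, so that side reaction cannot occur.

1. Immerse each square in 50 mL of 1 M KOH in a closed plastic bottle at room temperature.
2. Allow 24 to 48 hours, replacing the solution two or three times.
3. Rinse with CO2-free water until the rinses are about neutral, limiting air contact to avoid carbonate.
4. Analyze one square for residual chloride, and extend the soaking if necessary.
5. Blot and weigh the others, then dry them gently under vacuum and weigh them again.

Water uptake is the wet mass minus the dry mass, divided by the dry mass.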